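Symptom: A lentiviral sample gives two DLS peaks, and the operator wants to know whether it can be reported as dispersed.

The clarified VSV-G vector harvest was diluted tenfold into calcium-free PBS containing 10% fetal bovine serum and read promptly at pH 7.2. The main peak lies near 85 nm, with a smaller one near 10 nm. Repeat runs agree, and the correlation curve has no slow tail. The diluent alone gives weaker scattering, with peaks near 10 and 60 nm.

Interpretation: The straightforward reading is correct, and the sample is dispersed.

VSV-G vectors form clusters near 400-500 nm when there is little serum protein for each virion, typically after purification into plain buffer. This harvest was diluted tenfold while serum stayed at 10%, so protein is plentiful relative to virus and that cause is absent. A separate state near 200 nm needs calcium and a pH above about 7.4, and this sample is below that pH with little carried-over calcium.

Action: Complete the report in the normal way.

1. Confirm that the sample and diluent were read with the same attenuation and measurement position.
2. Assign the 10 nm peak to free serum protein.
3. Assign the 85 nm peak to dispersed vector overlapping the serum material seen in the blank. Avoid quoting it as an exact virion diameter.
4. Record the dilution, serum content, pH and time before reading.

No serum titration or further cleanup is needed. The result describes this diluted sample, so label it accordingly.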